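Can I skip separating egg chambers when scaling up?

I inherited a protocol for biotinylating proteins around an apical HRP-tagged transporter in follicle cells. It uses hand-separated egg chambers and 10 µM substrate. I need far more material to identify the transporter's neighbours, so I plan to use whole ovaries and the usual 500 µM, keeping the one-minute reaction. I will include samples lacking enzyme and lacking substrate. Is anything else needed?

Whole ovaries are fine, but they need their own concentration series. Jumping to 500 µM risks putting most of the biotin on the basement membrane, at the opposite end of the cell from your transporter. The likely cause is that radicals in excess of nearby targets keep diffusing until they meet matrix. Both your controls would pass, because each abolishes that signal along with the local one.

Keeping 10 µM may give too little label in intact ovaries. Roughly 40–80 µM is a sensible first guess, though the evidence is thin, so bracket it with 10, 20, 40, 80 and 500 µM. Hold the incubation at 30 minutes and the reaction at one minute in 1 mM peroxide.

Stain for transporter and biotin, then take stacks spanning the epithelium. Work out R = (apical signal − background) / (basement membrane signal − background) cell by cell. Scale up where R is high, the two peaks line up and labelling is consistently visible. Image a few ovaries from the final batch before lysing the rest.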